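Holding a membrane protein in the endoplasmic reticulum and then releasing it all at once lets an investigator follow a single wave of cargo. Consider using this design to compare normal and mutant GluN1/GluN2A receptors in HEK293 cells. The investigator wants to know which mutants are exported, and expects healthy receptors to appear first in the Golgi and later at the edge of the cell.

A compartment is a useful checkpoint only when cargo visibly collects there. In HEK293 cells, GluN1/GluN2A reaches the plasma membrane within about an hour, yet shows no detectable accumulation in the Golgi. An exported receptor and a retained one can therefore earn the same colocalization score.

Laboratories have had mixed results on this point, so establish how wild type behaves in your own cultures. Follow surface signal and the ratio of receptor intensity inside to outside the Golgi at 0, 15, 30 and 60 minutes. GluN1/GluN3A, which gathers there by about half an hour, provides a positive control. Colocalization is suitable only when your own receptor's ratio climbs.

To measure arrival directly, place extracellular mNeonGreen and the retention module on GluN1-1a, which cannot leave without a partner. After release, fix briefly and apply anti-mNeonGreen without detergent, followed by a secondary antibody of another color. Background-subtracted antibody signal divided by native mNeonGreen gives net surface delivery, corrected for expression. Unreleased cells should be essentially unstained. By default, compare mutants with wild type on this measure at 60 minutes.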